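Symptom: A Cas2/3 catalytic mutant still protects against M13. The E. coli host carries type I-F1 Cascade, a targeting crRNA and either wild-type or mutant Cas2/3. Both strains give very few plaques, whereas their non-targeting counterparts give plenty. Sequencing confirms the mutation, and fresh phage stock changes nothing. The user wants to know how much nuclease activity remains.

Likely cause: Every protected strain contains targeting Cascade, and none lacks Cas2/3. Binding by type I-F1 Cascade can account for the whole drop in M13 plaques, so the mutant may have no activity whatever. Non-targeting controls cannot tell you, as they also eliminate binding.

Check: Plate phage on cells carrying the guide with neither component, with each separately, and with both. If Cascade alone equals the full system, stop using plaques to judge Cas2/3. Always run this check, since the behaviour has been established in only one system.

Remedy: Challenge the strains by transformation with a multicopy plasmid holding the PAM and a fully matched, full-length protospacer. Transform a non-target plasmid in parallel. Spread dilutions on inducing plates that select for every plasmid, and divide non-target by target colonies per microgram. Obtain three or more independent replicates.

Interpretation: Expect Cascade alone to give an intermediate ratio. Remaining activity is supported only by interference beyond that ratio, provided wild type is clearly resolved from it. Confirm any apparent activity using purified proteins.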